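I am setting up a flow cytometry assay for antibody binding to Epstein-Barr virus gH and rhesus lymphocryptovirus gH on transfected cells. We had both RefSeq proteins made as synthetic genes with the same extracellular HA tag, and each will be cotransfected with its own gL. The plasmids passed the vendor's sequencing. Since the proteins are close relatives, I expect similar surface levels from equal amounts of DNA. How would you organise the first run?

Replace the rhesus gH sequence before booking the cytometer. The original RefSeq genome has three extra bases near codon 614, probably from an assembly error. The protein stays full length, but gains a residue and changes at several others, losing a cysteine and acquiring a proline. Expect it to express far worse than Epstein-Barr virus gH. In your assay, the resulting dim cells could be mistaken for poor antibody cross-reactivity. Vendor sequencing only shows that the design was copied faithfully.

1. Trace each design to its original submission. The GenBank entry behind a RefSeq record does not count as a second source.
2. Obtain independently sequenced versions, including the resequenced genome of the same rhesus strain. Where none is available, sequence the gene from source DNA.
3. Align both rhesus proteins with several gH homologues and examine every difference. Five changed residues in 700 still give over 99% identity, so the overall score will not warn you.
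4. Look for mismatches clustered beside a gap, missing conserved cysteines and new prolines. Read the native DNA there, because nearby insertions or deletions can shift the frame and then restore it.
5. Rebuild with the version supported by independent reads and conservation, keeping the vector, tag and remaining codons unchanged.
6. Transfect the old rhesus, corrected rhesus and Epstein-Barr virus constructs in parallel, each with its gL. Compare on-scale HA fluorescence in live single cells. Also blot a dilution series of lysates matched for total protein, normalising unsaturated bands to a total protein stain.

If the local correction restores expression, that segment explains the deficit. Otherwise, examine transfection, gL levels, solubility and real species differences. No fold change is established, and misfolding through a lost disulfide is an untested explanation. Even corrected gH may not match its homologue, so interpret antibody binding relative to measured HA signal.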